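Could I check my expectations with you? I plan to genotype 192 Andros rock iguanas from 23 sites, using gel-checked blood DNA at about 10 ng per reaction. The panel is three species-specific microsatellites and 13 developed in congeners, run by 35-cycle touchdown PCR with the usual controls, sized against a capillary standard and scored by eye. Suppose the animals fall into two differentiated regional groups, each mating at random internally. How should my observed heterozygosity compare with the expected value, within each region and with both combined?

Start with what each calculation assumes. Expected heterozygosity treats your sample as one randomly mating pool, which is true of each region in your scenario but not of the two together. Where regional allele frequencies differ, pooling predicts heterozygotes from crosses that rarely happen. This is the Wahlund effect.

The main thing that could blur that picture is null alleles, since 13 of your primer pairs come from other species. A primer-site mismatch makes a heterozygote look homozygous, and the usual controls won't reveal it. A null at a frequency of 0.1 would produce a deficit of roughly 18% at that locus. However, two such loci among 16 would shift your overall figure by only about 2%. To mimic substantial regional structure, you would need common nulls across much of the panel, which is unlikely with primers from close congeners. Nulls would also show themselves as deficits at particular loci that persist after splitting by region, sometimes with repeated amplification failures.

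Random dropout and miscalled stutter could also hide heterozygotes. But 10 ng of intact DNA supplies a few thousand genome copies, so chance dropout should be negligible, and occasional scoring slips would be too few to change the pattern.

You should therefore expect observed heterozygosity to be close to expected within each region, with FIS near zero, and to fall below expected when you combine them. Pooled observed heterozygosity is just the weighted average of the regional values, while pooled expected heterozygosity rises. The proportional shortfall should be about the FST between the groups, defined as (HT − HS)/HT. For example, if within-region heterozygosity is 0.50 and the pooled expectation is 0.60, you would still observe about 0.50, a 17% deficit. That would reflect subdivision and would not imply inbreeding within either region.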